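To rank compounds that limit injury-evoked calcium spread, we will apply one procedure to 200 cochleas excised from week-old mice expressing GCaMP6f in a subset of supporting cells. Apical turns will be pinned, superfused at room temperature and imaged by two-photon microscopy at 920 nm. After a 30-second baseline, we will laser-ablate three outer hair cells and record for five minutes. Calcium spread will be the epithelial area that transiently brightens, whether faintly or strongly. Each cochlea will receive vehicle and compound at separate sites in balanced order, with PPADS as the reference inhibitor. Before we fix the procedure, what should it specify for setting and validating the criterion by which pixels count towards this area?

The conventional criterion would count pixels exceeding their own baseline noise for several frames, then use suppression by PPADS as validation. That handles detector noise reasonably. Its untested assumption is that a transient green signal comes from GCaMP6f, which matters because only some cells express the indicator and faint pixels count as much as bright ones.

There is a credible competing source. Excitation at 920 nm also reaches oxidised mitochondrial flavoproteins, whose emission overlaps GCaMP's. Injury and calcium loading can change their redox state, producing transient brightening even in cells without indicator. This would be weak, but a broad, faint fringe could dominate an area measurement. A compound affecting mitochondrial metabolism could then change rank without changing calcium spread.

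The usual checks would not reveal this. Baseline and sham recordings lack the injury, and PPADS could suppress a metabolic response downstream of purinergic signalling along with the calcium wave. An expression mask is also unreliable when resting GCaMP6f is dim. Ablating indicator-negative tissue measures the unwanted signal directly, including any lesion glow. It may prove negligible at the chosen power, but that should be known before committing 200 cochleas.

Other concerns are less troublesome. Registration and exclusion of the lesion handle most movement. Spontaneous waves occur at this age, but requiring spread outward from the lesion after ablation rejects most of them. Paired sites in balanced order limit systematic effects of expression and rundown.

Specify registered pixels outside the lesion that join the outward wave, exceeding both three baseline standard deviations and an absolute brightening floor for three frames. Set that floor from identically ablated and imaged GCaMP-negative littermates. Before freezing it, confirm near-zero area in separate negative cochleas and retained, PPADS-sensitive spread in positive ones. Injury-evoked autofluorescence is a plausible risk of unknown size, which PPADS alone cannot exclude.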